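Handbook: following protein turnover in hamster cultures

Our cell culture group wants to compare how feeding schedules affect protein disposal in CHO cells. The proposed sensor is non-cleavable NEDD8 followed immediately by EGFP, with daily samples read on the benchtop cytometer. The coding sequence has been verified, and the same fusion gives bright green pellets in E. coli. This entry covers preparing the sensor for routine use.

1. Insert an eight-residue spacer before EGFP, trying two candidates if possible. The direct fusion is nearly dark in mammalian cells despite glowing in bacteria, so cytometry misses most accumulation. A lysine in the spacer is acceptable.

2. Confirm that precursor glycines 76 through 78 are alanines, and blot for GFP with and without inhibitor. The fusion runs near 36 kDa. Free GFP, near 28 kDa, can supply misleading fluorescence.

3. Give CHO cells 10 µM MLN7243, a ubiquitin E1 inhibitor, for two to three hours. Without forced accumulation, scarce protein and dark protein look alike.

4. Measure matched samples by cytometry and linear-range blotting, because evidence for the spacer is limited to EGFP in one mouse line. Calculate brightness as (treated − untreated mean fluorescence)/(treated − untreated band intensity).

5. Compare with a known fluorescent, destabilized GFP on the same blot. If yours is severalfold dimmer, change the spacer or rely on blots.

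6. Blot a cycloheximide chase, since the sensor must remain short-lived. Also blot negative flow results, especially with autophagy inhibitors, where the fluorescence response is unproven.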